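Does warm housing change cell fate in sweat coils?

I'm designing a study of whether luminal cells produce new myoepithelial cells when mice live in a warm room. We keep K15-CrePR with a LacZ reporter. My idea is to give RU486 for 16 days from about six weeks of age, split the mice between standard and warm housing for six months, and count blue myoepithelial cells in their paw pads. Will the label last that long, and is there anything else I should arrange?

Yes, it will last. With LacZ, an adult course of that length leaves label in the coil for over six months, with none in the distal duct or nearby epidermis. It is a workable way to follow the whole coil, once you confirm that your reporter marks both layers.

It won't answer your question, though, because adult K15-CrePR induction labels myoepithelial cells directly. Your blue myoepithelial cells could have been blue from the start, or have come from others that were. Cutting the course to two days won't reliably help, as that still marks them with tdTomato.

I'd try RU486 at postnatal days 5–9. The reported outcome with LacZ is label confined to luminal cells at day 22. Possibly the promoter broadens as glands mature, but that is conjecture. The results also aren't consistent between labs, so count any labeled coil cell as coming from either layer until you've checked your own animals.

Dose some pilot litters exactly as you would for the real study, and give vehicle to litters in other cages to reveal leak. On day 22, detect β-galactosidase along with K8 for luminal cells and smooth muscle actin or p63 for myoepithelial cells. Tally labeled cells in each layer. You pass only with good luminal labeling and practically none in the myoepithelium or vehicle group.

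If you fail but the vehicle group is clean, try a different dose and repeat the staining, or get another luminal driver. If the vehicle group is labeled as well, swap the reporter or driver and rerun the pilot.

With a pass, let the mice grow up without further RU486. Whether the selectivity holds for months is still open, so keep vehicle controls at both temperatures and stain every group at the end. That keeps you from mistaking late leak for conversion. Book the warm room once your day-22 sections pass.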